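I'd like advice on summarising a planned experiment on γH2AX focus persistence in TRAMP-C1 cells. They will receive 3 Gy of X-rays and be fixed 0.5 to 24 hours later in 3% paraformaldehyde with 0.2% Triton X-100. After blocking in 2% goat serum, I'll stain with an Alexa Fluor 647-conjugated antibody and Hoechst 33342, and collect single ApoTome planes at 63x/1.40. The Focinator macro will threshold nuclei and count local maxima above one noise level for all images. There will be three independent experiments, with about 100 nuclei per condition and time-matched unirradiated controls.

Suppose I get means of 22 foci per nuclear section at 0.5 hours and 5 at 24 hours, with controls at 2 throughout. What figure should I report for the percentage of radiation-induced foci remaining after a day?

Let's put the subtraction on the board first. We have 22 minus 2, or 20 induced foci, at half an hour, and 5 minus 2, or 3, at a day. Now suppose that ratio turned out to be wrong despite well-behaved controls. Which step could they have missed?

The best candidate is merging of neighbouring foci at the early time, since sparse control nuclei never test crowding. We have 22 spots in a section of roughly 100 to 200 square micrometres, giving each several square micrometres, while this objective resolves about 0.3 micrometres in the far red. Local maxima can also separate spots whose edges touch. We might lose roughly a tenth of them. Even losing a fifth would make the true count 27.5 and move the answer only from 15% to about 12%. To halve it, we would have to miss nearly half the early foci, which is unlikely at this density.

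Could noise be counted as foci? A steady contribution appears in the controls and subtracts out, and their count of 2 leaves little room for it. We would need false peaks specific to irradiated cells, and a look at a few detection overlays should expose those.

We also sample one plane, and late foci or arrested nuclei may be larger. Larger foci are more likely to appear in a section, while a deeper nucleus puts a smaller share in it. These effects could shift the ratio modestly, so we should state the unit, but nothing here suggests a large bias.

We should report that about 15% of radiation-induced foci per nuclear section remain at 24 hours, relative to 0.5 hours, after subtracting time-matched controls. We calculate that within each experiment and give the mean and spread of the three. The uncorrected 5 out of 22, or 23%, would wrongly include background foci.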